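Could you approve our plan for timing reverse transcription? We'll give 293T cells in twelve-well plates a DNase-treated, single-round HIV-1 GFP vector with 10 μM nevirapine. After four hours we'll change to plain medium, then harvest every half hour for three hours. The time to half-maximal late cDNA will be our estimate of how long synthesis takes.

Your clock starts when an inhibitor leaves the dish, which needn't be when work resumes inside the cells. Whenever those moments differ, recovery time gets counted as reaction time. Here you would attribute the aftermath of nevirapine to normal reverse transcription, and your three-hour "maximum" might be nowhere near completion.

After this pulse, expect a flat or slowly rising curve with no catch-up burst, and late products hit hardest. The evidence is limited and the cause unknown, but even allowing for decay of stalled particles overpredicts recovery.

Run a pilot first, with untreated, pulsed and continuously treated wells given matched medium changes. Measure early and late cDNA at washout, hourly afterward and the next day, all against one untreated reference. Keep your design only if the pulsed wells promptly match the untreated wells' initial slope. Otherwise, take your timing from the untreated curve.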